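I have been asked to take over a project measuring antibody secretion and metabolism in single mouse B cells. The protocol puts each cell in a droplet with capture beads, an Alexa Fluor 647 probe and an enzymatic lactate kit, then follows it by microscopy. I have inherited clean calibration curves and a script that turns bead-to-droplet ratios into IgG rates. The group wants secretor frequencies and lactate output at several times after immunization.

My first thought is that nothing leaves a sealed droplet, so total fluorescence should hold steady. But live B cells together with this kit can destroy the dye, apparently through oxidation. The calibrations had no cells, and the script's ratio could conceal the loss. Anywhere from a tenth to over half of occupied droplets might be affected, varying with immunization and timing, which could distort the very comparison we want.

I need four runs, with our most activated cells included. The first two matter most.

1. I will encapsulate cells, beads and probe without kit, for reference fading and secretion.
2. I will encapsulate the same cells with everything, using empty neighbors as photobleaching controls.
3. I will repeat that with about 10 mM N-acetylcysteine, as a 30-minute pretreatment and inside the droplets. This is only diagnostic, since the scavenger may change the cells and lactate chemistry.
4. I will add lactate to cell-free droplets with complete mix, to see whether the reaction alone causes fading.

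I will image about every ten minutes throughout and extract whole-droplet intensity, I. Each occupied droplet gets a score:

Loss (%) = 100 × (first I − lowest subsequent I) / first I.

My cutoff will be the median plus three standard deviations of occupied droplets in run 1. I will inspect droplets above it for tracking and stitching errors, and check that the scavenger brings the flagged fraction back to baseline.

Every condition gets its flagged fraction reported, with those cells' IgG entered as unmeasurable, never zero. Removing them favors lower lactate release and possibly higher IgG secretion, so I will compare unflagged secretor frequencies and rates with a parallel kit-free run. If many fade, that run supplies our population IgG results.

NADPH oxidase is an unproven explanation, and I would need inhibitors or knockouts to claim it. The evidence covers only one dye and kit in mouse B cells, so any substitute dye gets these same live-cell tests.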